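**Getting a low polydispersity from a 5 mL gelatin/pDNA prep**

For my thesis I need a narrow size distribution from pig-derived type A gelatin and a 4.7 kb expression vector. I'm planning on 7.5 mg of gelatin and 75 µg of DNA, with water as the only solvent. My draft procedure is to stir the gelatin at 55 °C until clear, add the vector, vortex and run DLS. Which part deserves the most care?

**Accepted answer**

The size and spread of these particles depend on how warm the gelatin is when the DNA arrives. At 100:1 in water, which is what you have, a 55 °C addition gives a far broader distribution and more than double the diameter you get at 37 °C or ambient temperature. So the part deserving most care is a pause that your draft leaves out.

A clear solution tells you that the powder has dissolved. It is natural to assume that it is also at its best for binding DNA, but going straight on costs you exactly the uniformity you want.

Make up the 7.5 mg in 2.5 mL of purified water at 55 °C, and put the 75 µg of vector in another 2.5 mL. Stand both in a 37 °C water bath. Turning down the hotplate and carrying on immediately won't do, because the liquid takes time to lose its heat. When a clean probe in the gelatin shows 37 °C, pour in the vector, vortex at maximum for 60 seconds, and run your DLS.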